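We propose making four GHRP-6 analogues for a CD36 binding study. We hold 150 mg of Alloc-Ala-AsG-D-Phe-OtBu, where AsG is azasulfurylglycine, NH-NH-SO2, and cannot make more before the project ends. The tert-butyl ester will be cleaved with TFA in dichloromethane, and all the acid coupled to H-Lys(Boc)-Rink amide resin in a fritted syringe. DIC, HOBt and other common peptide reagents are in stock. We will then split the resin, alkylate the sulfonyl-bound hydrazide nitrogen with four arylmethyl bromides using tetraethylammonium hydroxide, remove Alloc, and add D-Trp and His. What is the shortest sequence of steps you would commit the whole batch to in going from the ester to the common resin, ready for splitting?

With only 150 mg, I care most about any step that could consume the fragment irreversibly. The TFA treatment looks sound, since Alloc and the sulfamide should both survive it. Epimerisation of D-Phe is also a modest concern, because its nitrogen carries a sulfonyl group and cannot form the usual oxazolone.

Activation troubles me more. Counting from the activated carbonyl, I pass the alpha carbon, the D-Phe nitrogen and sulfur, then reach the sulfonyl-bound hydrazide nitrogen as atom five. That is the very NH whose acidity the later alkylation relies on. It is well placed to close a five-membered sulfahydantoin, competing with an amine that must be reached inside a resin bead. DIC and HOBt without base would limit deprotonation, but the active ester would still sit beside its internal nucleophile for hours, and the resin amine is itself a base. I cannot count on lysine reopening that ring, and I have no spare fragment for recoupling.

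Alkylating first would block the ring closure, but would mean four small solution sequences and no common resin. A temporary group on that nitrogen preserves the design. It must survive TFA and come off without disturbing Alloc, Boc or the Rink linker, which points to Fmoc. The same acidity should favour its installation at the right position under mild conditions. This costs two operations and some yield, but incomplete protection leaves recoverable ester, whereas cyclisation could cost the project. Piperidine then restores the NH for alkylation.

I would commit to four steps: Fmoc-protect the sulfonyl-bound hydrazide nitrogen of the ester, cleave with TFA in dichloromethane, couple to H-Lys(Boc)-Rink resin with DIC/HOBt without added base, and remove Fmoc with piperidine. Confirm the protection site by NMR before cleavage. Cyclisation is an unproven risk here, but I am fairly confident that blocking it is worth the extra steps.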